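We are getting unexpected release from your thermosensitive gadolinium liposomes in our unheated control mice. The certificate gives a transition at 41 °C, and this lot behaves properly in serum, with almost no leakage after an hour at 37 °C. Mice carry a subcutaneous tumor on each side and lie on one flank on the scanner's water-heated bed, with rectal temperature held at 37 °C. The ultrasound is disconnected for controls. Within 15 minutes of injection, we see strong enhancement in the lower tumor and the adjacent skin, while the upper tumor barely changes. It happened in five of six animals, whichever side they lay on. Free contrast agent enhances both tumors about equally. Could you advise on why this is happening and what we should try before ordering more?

The bed is most likely heating the lower tumor enough to trigger release. A heated bed must replace the whole mouse's heat loss through a small contact patch, so skin over the pipes can reach the mid-40s °C while rectal temperature is normal and the upper side stays near 35 °C. These liposomes can start leaking around 39 to 40 °C. Your serum and free contrast results argue against a bad lot or unequal perfusion, so I wouldn't reorder.

1. Calibrate fiber-optic probes inside the magnet, where some read several degrees low. Tape one between the lower tumor and the bed, with another on the upper tumor, and record through warm-up and a normal session. A lower reading near 39 °C or above would largely settle it.
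2. Cap the water at about 38 °C and keep both tumors off the bed, ideally with the mouse prone on thin foam. Maintain core temperature with a cover or warm air at 36 to 37 °C.
3. Let both tumors settle at or below 37 °C before injecting, then repeat in two or three mice. The asymmetry should disappear.

If the contact site never gets warm, recheck the probe calibration and look for hot spots over the pipes and near the water inlet. Also test leakage in serum from 37 to 42 °C in one-degree steps to find this lot's real margin.

Check the dependent skin for burns, and review your ultrasound-treated animals, since bed heating may have contributed to their release too.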